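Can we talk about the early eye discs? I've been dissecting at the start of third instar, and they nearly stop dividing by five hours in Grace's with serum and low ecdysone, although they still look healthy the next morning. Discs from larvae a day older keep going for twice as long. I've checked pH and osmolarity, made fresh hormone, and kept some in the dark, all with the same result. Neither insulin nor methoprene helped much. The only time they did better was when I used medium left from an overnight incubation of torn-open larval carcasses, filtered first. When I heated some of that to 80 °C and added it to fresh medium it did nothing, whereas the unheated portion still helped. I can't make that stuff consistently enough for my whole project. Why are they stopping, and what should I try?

My best bet is extracellular adenosine, so try adenosine deaminase (ADA) first. Adenosine can stop fly cells dividing while they still look healthy, and larvae clear it with secreted deaminases. A missing enzyme would fit your heat-sensitive carcass activity, although a growth factor or carrier would too. ADA can help young wing discs in this medium, but the benefit and dose need checking in eye discs.

I'd compare these in order, keeping your serum and ecdysone:

- Add freshly diluted, purified ADA from dissection onward. Start at about 8.3 ng/ml, and try three and ten times that because preparations vary. If it works, you have a defined supplement.
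- Try 2.5 to 5% adult fly extract, the supplement used for disc cell lines. One frozen batch could cover the project. Standard preparations are heated to about 60 °C, so test an unheated, filtered portion too, with phenylthiourea if it blackens.
- Co-culture with fat body from five to ten feeding larvae per 200 µl. If that works, you have a cleaner source of conditioned medium.

Score EdU or PH3 in sibling discs at five and ten hours against plain medium with vehicle, heat-inactivated ADA and unheated carcass medium. If ADA doesn't help, spin active medium through a 10 kDa concentrator and test both fractions. Activity in the retained fraction supports a protein and lets you concentrate weak batches.

If no substitute works, pool several large carcass preparations and store single-use aliquots at −80 °C, after checking that activity survives a thaw. Pooling averages out the inconsistency.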